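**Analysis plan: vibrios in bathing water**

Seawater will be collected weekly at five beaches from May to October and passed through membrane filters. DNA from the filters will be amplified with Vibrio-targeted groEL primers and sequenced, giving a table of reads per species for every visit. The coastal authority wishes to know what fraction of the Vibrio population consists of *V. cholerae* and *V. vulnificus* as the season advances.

The natural first move is to divide each species' reads by the Vibrio total and call that its population share. In cultured mixtures, however, this overstates both target species, by slightly more than twofold when each forms a tenth of the cells. The error in seawater, or at low abundance, is unknown, and its cause is unresolved, so no fixed divisor will be applied.

We will measure our workflow's bias by taking replicate even and uneven mixtures of counted cells of the main local species through the same extraction and PCR as the filters.

If reads and counts disagree enough to matter, we will attempt an adjustment. Efficiencies will be calculated from the even mixture as read fraction divided by cell fraction. Sample read fractions will be divided by these and renormalized to one, with a range of efficiencies explored for uncalibrated species.

Adjusted values will appear only if this recovers the uneven mixtures, and will be described as unverified in seawater. Otherwise, the authority will receive read fractions, with a warning that both targets may be overstated.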